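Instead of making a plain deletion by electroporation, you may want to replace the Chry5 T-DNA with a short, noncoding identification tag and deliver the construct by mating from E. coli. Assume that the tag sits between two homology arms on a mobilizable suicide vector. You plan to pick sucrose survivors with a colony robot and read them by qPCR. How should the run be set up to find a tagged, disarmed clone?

The natural first move is to load the robot with more plates. However, suicide donors can give no detectable crossovers in plain Chry5 T-DNA deletions, so check this related design before scaling up.

1. Plate each mating partner alone on the selective medium. Change the selection if either grows, because background can pass for transconjugants.
2. Mate in a replicating plasmid with the same resistance. Few colonies mean that transfer needs improving.
3. Test candidates by junction PCR, because the tag alone does not prove integration. Send verified integrants on to sucrose as planned.
4. With good controls but no integrants, try a mobilizable, border-free pVS1 donor, since a marked replicating donor can recover the plain deletion. Put FRT-flanked spectinomycin resistance and GFP beside the tag, and sacB and a red chromoprotein on the backbone.
5. Grow transconjugants without antibiotics to permit plasmid loss, then plate on M9 with spectinomycin and 10% sucrose.
6. Pick green colonies without red, because sucrose survivors can retain the backbone.

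Advance to Flp excision only those clones confirmed by primers outside both arms.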